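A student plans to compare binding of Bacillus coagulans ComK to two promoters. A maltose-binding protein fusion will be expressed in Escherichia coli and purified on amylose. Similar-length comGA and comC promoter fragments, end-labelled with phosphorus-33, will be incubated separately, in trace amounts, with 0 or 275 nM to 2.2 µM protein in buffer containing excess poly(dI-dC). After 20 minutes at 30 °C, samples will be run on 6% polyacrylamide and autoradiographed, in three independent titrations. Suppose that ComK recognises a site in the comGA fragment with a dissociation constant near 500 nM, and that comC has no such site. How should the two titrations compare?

I first consider what a gel shift relies on. It works best for soluble proteins that recognise a site on short, linear DNA, prefer it strongly to bulk DNA and stay bound while entering the gel. ComK should fit reasonably well, since its Bacillus subtilis counterpart binds promoter fragments without accessory factors and works in this assay as a maltose-binding protein fusion. A 500 nM complex could partly dissociate during the run, but caging in the gel usually preserves enough to see, perhaps with some smearing.

Could micromolar protein from a single amylose step shift any DNA? Either the fusion or E. coli contaminants might, but they would have to bind a trace of probe despite a large excess of poly(dI-dC), which absorbs most such activity. General stickiness would also affect two similar-length fragments about equally, so comC would reveal it. I might see a faint smear in the top lane, but hardly enough to erase the contrast.

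I also wonder about the competitor itself, because ComK favours AT-rich sites and the minor groove of I-C pairs resembles that of A-T pairs. Some competition could raise the apparent dissociation constant. However, the alternating polymer lacks the phased A-tracts of a ComK site, so I would not expect it to abolish specific binding.

I expect comGA to show a clear, dose-dependent shift while comC remains essentially free. With trace probe and simple binding, comGA would be roughly 35% bound at 275 nM, half bound near 500 nM, 70% at 1.1 µM and 80% at 2.2 µM. Cooperativity could steepen that curve, and inactive protein or competition could move it to higher concentrations, but the comparison should correctly show selective recognition of comGA.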